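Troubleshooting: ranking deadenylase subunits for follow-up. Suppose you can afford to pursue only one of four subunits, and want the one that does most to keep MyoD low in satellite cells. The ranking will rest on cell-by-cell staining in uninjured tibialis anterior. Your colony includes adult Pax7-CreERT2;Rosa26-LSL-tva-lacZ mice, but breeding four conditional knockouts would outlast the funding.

Don't exclude RCAS for favoring dividing cells. Injected by tail vein, it labels enough TVA-expressing satellite cells here to score hairpins, although their quiescence at infection is unproven. Success varies by lab, so first give titered control virus to a few TVA-positive and TVA-negative mice, with continuous EdU through dosing and several days more. Count labeled Pax7+ cells at three weeks. If labeling is scorable, needs TVA and is mostly EdU-negative, rank confirmed knockdowns by MyoD+ fraction against titer-matched scrambled controls. If not, switch to a vector for nondividing cells.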